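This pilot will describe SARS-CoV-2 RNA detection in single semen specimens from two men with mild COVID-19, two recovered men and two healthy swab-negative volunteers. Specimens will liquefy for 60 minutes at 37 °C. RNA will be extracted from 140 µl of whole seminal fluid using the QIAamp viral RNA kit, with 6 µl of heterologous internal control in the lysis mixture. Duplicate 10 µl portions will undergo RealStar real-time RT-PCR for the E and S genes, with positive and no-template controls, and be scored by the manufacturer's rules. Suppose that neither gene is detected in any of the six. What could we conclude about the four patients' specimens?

We would conclude that none of the four patients' specimens contained SARS-CoV-2 RNA at a level this assay can detect.

Semen is viscous and rich in protein, nucleases and potential PCR inhibitors, so poor extraction or inhibition could in principle hide viral RNA. However, the internal control enters at lysis and passes through the same column, eluate and reaction as any viral RNA. Interference severe enough to erase a clear viral signal would also delay or abolish the control signal, and the manufacturer's rules score a specimen with no target signal and a failed control as invalid. A specimen scored as negative has therefore already passed this check in its own seminal fluid. Slight losses could still occur, but they would matter only near the detection limit.

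The remaining controls support the same reading. The positive control confirms that the E and S reactions worked, while the no-template control and the two healthy volunteers provide the expected negative background. Agreement between two genes in duplicate reactions makes an isolated reaction failure, or a mismatch at one primer site, an unlikely explanation.

Each result describes one specimen on one day, and four men are too few to estimate how often shedding occurs across patients or stages of illness. We will report that SARS-CoV-2 E and S gene RNA was not detected in single semen specimens from two men with mild COVID-19 and two recovered men, with valid internal and run controls.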